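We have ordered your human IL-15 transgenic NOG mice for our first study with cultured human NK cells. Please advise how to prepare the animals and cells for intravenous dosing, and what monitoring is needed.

We suggest starting with 5 million NK cells per mouse by tail vein, in a pilot of three to five animals per donor. The mice supply human IL-15, so cytokine injections are unnecessary.

- Acclimatise the animals for at least a week in sterile, individually ventilated cages, and record baseline weights. Irradiation is optional. If engraftment is poor, try 0.9 Gy four days before dosing, with irradiation-only controls, as these mice are radiosensitive and 1.5 Gy can cause marked weight loss.
- Use healthy, mycoplasma-free cells with over 85% viability at dosing and under 1% T cells to limit graft-versus-host disease. Let thawed cells recover overnight with cytokine first.
- For cells expanded with feeders and cytokines, wash and culture without any cytokines for the final two days. Still-activated cells can cause donor-dependent weight loss within 48 hours, especially after irradiation. The benefit varies between laboratories, so compare weights and engraftment with unrested cells in your pilot.
- Wash twice, resuspend in 100 to 200 µl PBS, filter through 40 µm mesh and dose within an hour.
- Warm the mice, remix the cells and inject slowly with a 27 to 29 gauge needle. Record any bleb, since missed injections mimic poor engraftment.
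- Watch breathing for 30 minutes, then check daily. Weigh at dosing, daily for a week and three times weekly thereafter. Agree endpoints with your veterinarian, typically 15 to 20% weight loss, laboured breathing or persistent hunching.

Follow engraftment weekly in 50 µl of blood, staining for mouse CD45 and human CD45, CD56 and CD3, with counting beads. If blood counts are low, examine spleen and liver before concluding that the transfer has failed.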